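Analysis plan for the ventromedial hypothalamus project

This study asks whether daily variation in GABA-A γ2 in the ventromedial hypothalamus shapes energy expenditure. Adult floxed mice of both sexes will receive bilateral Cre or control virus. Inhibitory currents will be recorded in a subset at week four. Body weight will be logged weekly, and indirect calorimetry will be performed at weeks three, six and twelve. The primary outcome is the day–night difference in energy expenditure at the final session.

Interpretation will depend on survival, because adult γ2 deletion can kill neurons weeks after successful validation. That evidence comes from another nucleus, so we will measure cleaved caspase-3 and reporter-independent neuron counts here at weeks four, eight and twelve, including Cre-injected wild types. Outcomes following cell loss will be reported as possible lesion effects. The rhythm hypothesis will be tested in an added group whose endogenous γ2 is replaced in adulthood by a Cre-activated constitutive copy. That group must show constant, near-normal protein, preserved currents without day–night variation, and survival through week twelve.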